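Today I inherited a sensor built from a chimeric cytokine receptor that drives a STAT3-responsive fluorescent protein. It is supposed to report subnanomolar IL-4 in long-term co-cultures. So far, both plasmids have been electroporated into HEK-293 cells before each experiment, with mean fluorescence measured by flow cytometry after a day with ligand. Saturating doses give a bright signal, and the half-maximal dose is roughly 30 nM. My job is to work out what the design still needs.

Brightness at saturation tells me little about sensitivity, and every curve so far comes from cells carrying very different plasmid loads. Reading them on a cytometer doesn't change that. Transient delivery can inflate EC50 by two orders of magnitude or more, probably through this variation, and electroporating less DNA wouldn't make the cells uniform. I can't judge the design until the receptor is integrated.

I'll move it, under a constitutive promoter, into a Sleeping Beauty transposon with puromycin resistance and deliver it with transposase. Selection will start at 2.5 µg/mL for about ten days, with an untransfected dish to confirm killing. I needn't wait for clones, and the reporter can still go in transiently.

Then I'll dose the pool, freshly electroporated cells and receptor-free cells identically, from 1 pM upward until the response plateaus, and compare fitted log EC50 across independent runs. That comparison matters because there is little evidence on how far a chimeric receptor will shift.

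I need graded fluorescence at our target doses, above the vehicle mean plus three standard deviations. An amplifier is justified only if the pool and its best clones fail.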